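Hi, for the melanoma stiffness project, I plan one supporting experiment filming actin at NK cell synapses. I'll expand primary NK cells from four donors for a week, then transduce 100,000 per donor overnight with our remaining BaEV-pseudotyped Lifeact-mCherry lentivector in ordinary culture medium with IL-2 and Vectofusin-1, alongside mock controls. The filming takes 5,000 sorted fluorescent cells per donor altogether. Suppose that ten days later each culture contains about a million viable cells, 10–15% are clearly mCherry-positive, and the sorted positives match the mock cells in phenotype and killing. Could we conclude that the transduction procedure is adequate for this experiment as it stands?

Let's start with the numbers. A million viable cells at 10–15% positive gives us 100,000 to 150,000 fluorescent cells per donor, against a requirement of 5,000. Even if we lose three quarters in sorting and handling, we have at least five times what we need. A higher transduction rate would buy us nothing for this experiment.

The sorter only sees red fluorescence, though, so we should ask whether that means the cells are making the reporter. Activated NK cells can be autofluorescent, as can dying ones, but we have a clearly positive population in viable cultures, with mocks to set the background. Vector preparations can also carry fluorescent protein into cells, which would worry us a day or two after transduction. After ten days of protein turnover and roughly tenfold net expansion, that is not a credible source of a distinct positive population. Expression from unintegrated vector should also have largely faded, and any remainder would still produce the same actin probe. Silencing over subsequent weeks matters little for a single round of filming after the sort.

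Next we consider whether these are the cells we want to watch. BaEV entry favours activated NK cells, so a minority of positives could be an unusual subset, and Lifeact at high levels can disturb actin dynamics. But the sorted positives match the mocks in phenotype and killing, and killing depends on a working actin synapse. That does not exclude subtle changes in filament turnover, but those are an ordinary limitation of Lifeact, which a different transduction procedure would not remove. The result also holds in all four donors, so we are not relying on one permissive culture, and we would need no more vector to finish.

On those results, there is little risk of the transduction leaving us with too few cells or unsuitable ones. We can call it adequate and film as planned.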